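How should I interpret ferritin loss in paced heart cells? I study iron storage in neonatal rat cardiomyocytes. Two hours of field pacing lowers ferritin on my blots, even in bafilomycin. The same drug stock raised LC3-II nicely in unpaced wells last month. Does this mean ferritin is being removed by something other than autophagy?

You cannot tell yet. Electrical stimulation can remove most of the LC3-II that bafilomycin builds up, so unpaced wells may falsely reassure you. The evidence is thin and comes from neural cells, so check yours.

Cross vehicle and bafilomycin with sham and pacing, maintaining the drug throughout. Collect everything the moment pacing finishes, before markers can rebound. Confirm that bafilomycin raises loading-normalized LC3-II in sham wells, then divide the drug-induced rise under pacing by the rise under sham. A value well below one, given replicate scatter, means you cannot exclude autophagy.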